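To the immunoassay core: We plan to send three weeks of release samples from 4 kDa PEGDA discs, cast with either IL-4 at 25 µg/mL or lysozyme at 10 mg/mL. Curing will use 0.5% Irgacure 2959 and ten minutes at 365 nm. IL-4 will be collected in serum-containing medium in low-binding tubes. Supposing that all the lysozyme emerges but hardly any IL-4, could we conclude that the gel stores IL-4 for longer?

Loss to tube walls is the usual suspicion, but your serum and low-binding plastic make that unlikely.

What concerns us is that the reference and the test material enter a reactive step at concentrations four hundredfold apart. A process that removes a limited mass takes a negligible fraction from the larger supply and most of the smaller one.

During your cure, radicals probably damage or tether enough protein to account for nearly all the IL-4, while scarcely denting the lysozyme. Under 2% detectable IL-4 release is what we would expect. You could not call the remainder stored, since it may never emerge in usable form, and the lysozyme offers no reassurance.

For a real depot, introduce dilute IL-4 only once curing is over. Make blank 10% PEGDA discs with 5% 3-sulfopropyl acrylate potassium salt, which holds the cytokine back by charge. Wash them in PBS for five days, sterilise, and rinse three times. Load for 24 hours at 37 °C in five cast volumes of 2 µg/mL IL-4. Send us the leftover soak, any rinses and a gel-free control along with your samples, so that release can be expressed against measured uptake.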